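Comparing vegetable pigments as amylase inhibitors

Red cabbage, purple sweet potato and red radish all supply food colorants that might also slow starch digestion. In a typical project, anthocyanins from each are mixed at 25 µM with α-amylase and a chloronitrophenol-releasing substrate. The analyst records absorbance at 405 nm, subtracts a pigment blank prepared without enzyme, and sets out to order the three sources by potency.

An unchanged slope does not establish inactivity. Black carrot anthocyanin preparations, even after HPLC, can raise apparent product formation enough to mask inhibition, and pigment blanks do not remove the error. Evidence across laboratories is mixed, and other plants may behave differently: purified blackcurrant anthocyanins show inhibition readily at 405 nm. Test your own material by measuring any apparently inactive sample without light.

In an isothermal titration calorimeter, bring about 1 mM substrate (S0) to 37 °C, with or without 100 µM pigment. Make one enzyme injection, to about 5 nM, and record until the signal regains its baseline. From baseline-corrected power P, accumulated heat Q and final heat Qtot, calculate:

Rate = S0 × P/Qtot

Remaining substrate = S0 × (1 − Q/Qtot)

Inhibition lowers the rate at a given substrate concentration while leaving final heat similar. Include a commercial reference inhibitor at equal concentration, and repeat at 25 µM. Where only calorimetry reveals inhibition at that dose, use its ordering.

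Product standard curves with and without pigment may also expose interference, although correcting rates by their slopes is not a validated remedy.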